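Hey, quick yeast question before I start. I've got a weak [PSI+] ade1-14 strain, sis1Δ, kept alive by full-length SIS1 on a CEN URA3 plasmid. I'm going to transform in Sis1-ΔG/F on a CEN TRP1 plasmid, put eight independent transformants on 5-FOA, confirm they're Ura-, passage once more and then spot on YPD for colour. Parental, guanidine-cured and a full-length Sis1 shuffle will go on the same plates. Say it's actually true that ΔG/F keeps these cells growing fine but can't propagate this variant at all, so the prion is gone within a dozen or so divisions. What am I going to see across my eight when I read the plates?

I'm asking first whether a Ura- isolate really differs from the full-length shuffle in the way intended. The two plasmids share homologous sequence, so recombination could repair the deletion or preserve SIS1 while URA3 is lost. Such a cell would pass the Ura- test and stay pink, and the full-length control wouldn't reveal the problem, because the same event changes nothing there.

For that to dominate, though, it has to compete with ordinary plasmid loss. As rough estimates, CEN plasmids are lost around once per hundred divisions, whereas these recombination events occur around once per ten thousand or less. If ΔG/F were lethal or very sick, 5-FOA would enrich the rare recombinants. Here it grows fine, so ordinary segregants should vastly outnumber them, and even one affected isolate in eight would be unexpected.

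Then I compare the histories. The parental and cured cells haven't been through transformation and 5-FOA, but the full-length shuffle has, so it covers any colour shift from the procedure or the TRP1 marker. Inherited full-length protein does matter only in the ΔG/F cells, where it could delay loss. Still, it dilutes out within several divisions, and forming a 5-FOA colony takes roughly twenty. With another passage before spotting, the cells are well beyond the dozen needed, and hardly any prion-bearing cells should reach the YPD plate.

So I expect all eight to be uniformly red, like the guanidine-cured control, with normal growth and essentially no pink sectors. The parental and full-length shuffle should keep their weak [PSI+] pink. I'd let the colour develop fully, since pink and red can look close early on. If a lone isolate stayed pink, I'd check it by PCR across the deletion, but I'd start the experiment as planned.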